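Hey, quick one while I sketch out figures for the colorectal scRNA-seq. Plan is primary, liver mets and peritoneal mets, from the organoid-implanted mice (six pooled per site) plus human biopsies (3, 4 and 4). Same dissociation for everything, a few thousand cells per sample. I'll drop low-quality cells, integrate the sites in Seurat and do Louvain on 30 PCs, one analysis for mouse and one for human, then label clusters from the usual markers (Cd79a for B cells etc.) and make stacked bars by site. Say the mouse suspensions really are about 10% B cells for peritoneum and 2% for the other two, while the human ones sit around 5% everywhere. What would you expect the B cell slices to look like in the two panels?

Since your percentages describe the suspensions, any dissociation bias is already built in, and only capture, filtering and labelling can move the slices. At roughly 3,000 cells per sample, 10% is 300 B cells, 2% is 60 and 5% is 150, which is plenty for such a distinctive population.

Quality filtering could shift things a little. B cells contain less RNA than tumour cells, so a high minimum gene count can remove them preferentially, while a strict mitochondrial cutoff tends to remove epithelial cells and raise everyone else's share. But erasing a fivefold difference would take something like losing 80% of the B cells in the peritoneal sample alone. Ordinary thresholds are much more likely to nudge the values, and a look at Cd79a among the discarded cells would reveal any serious loss.

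I also considered whether integration might flatten the difference. It aligns expression profiles without equalizing cell numbers, and the main danger is to a population missing from some samples. Here every site has B cells to anchor to, and 30 PCs should separate them readily from T, myeloid and epithelial cells. Plasma cells may form their own Cd79a-positive cluster, so just label them consistently across species.

I'd sketch the panels much as your suspensions suggest. In mouse, the peritoneal B cell slice should be about 10%, roughly five times the thin 2% slices for primary and liver. In human, all three should be about 5%, with some wobble from the individual biopsies. Scale each bar to that site's retained cells, and note in the legend that each mouse bar represents one pool of six animals.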